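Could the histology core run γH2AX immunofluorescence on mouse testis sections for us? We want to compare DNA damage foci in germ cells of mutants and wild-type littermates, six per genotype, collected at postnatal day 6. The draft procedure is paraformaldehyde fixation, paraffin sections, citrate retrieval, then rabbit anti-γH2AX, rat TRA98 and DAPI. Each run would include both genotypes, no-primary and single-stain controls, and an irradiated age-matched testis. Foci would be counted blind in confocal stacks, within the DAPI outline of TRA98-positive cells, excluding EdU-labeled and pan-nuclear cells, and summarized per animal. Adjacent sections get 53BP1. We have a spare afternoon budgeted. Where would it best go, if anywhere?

The main hazard for γH2AX in testis is programmed signal. Meiotic cells make deliberate double-strand breaks and later form an intensely stained sex body, so a difference in meiotic progression can masquerade as a difference in damage. At postnatal day 6, however, the germ cells are spermatogonia, with meiotic entry generally beginning around days 8 to 10. The collection age largely removes that problem, and an added meiotic marker would have little to exclude.

Replication can also generate foci, and apoptotic cells or some normal spermatogonia can stain throughout the nucleus. Excluding EdU-labeled and pan-nuclear cells addresses these sources, with the EdU pulse and detection implicit in that scoring rule. The comparison consequently concerns discrete foci in germ cells outside S phase. Adjacent sections stained for 53BP1 provide supporting evidence on whether a difference reflects break-associated signaling.

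Misassignment to somatic cells is limited by TRA98, which labels germ cell nuclei at this age, and by counting within DAPI outlines in confocal stacks. Rabbit and rat primaries avoid the need for an anti-mouse secondary on mouse tissue. Any remaining secondary binding or autofluorescence would appear in the no-primary controls, while the single stains would reveal bleed-through.

Fixation and paraffin embedding could mask the epitope, but citrate retrieval is routine for this target, and the irradiated age-matched testis demonstrates detection in every run. Including both genotypes in each run keeps staining variation from tracking genotype. Blind counting guards against scorer bias, and summarizing per animal avoids treating hundreds of cells as independent replicates. Six animals per genotype may miss a subtle effect, but an afternoon of additional histology would not change that.

Each plausible artifact is thus either made unlikely by the age of the tissue or covered by an existing control, and a separate pilot would repeat what the first run will show. The core can run the procedure as drafted, and the spare afternoon can be released.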